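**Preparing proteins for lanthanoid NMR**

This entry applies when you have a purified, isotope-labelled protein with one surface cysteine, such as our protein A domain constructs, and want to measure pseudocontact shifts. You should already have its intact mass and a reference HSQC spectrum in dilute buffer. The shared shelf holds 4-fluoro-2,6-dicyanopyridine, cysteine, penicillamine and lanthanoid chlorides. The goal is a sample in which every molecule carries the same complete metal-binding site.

The usual way to ligate a cyanopyridine is to add millimolar aminothiol in any neutral buffer, but that leaves this tag unfinished. Overnight treatment with 10 mM cysteine is likely to convert one of the two nitriles if salt is present, and neither if it is absent. Prompt conversion of both requires **300 mM NaCl as well as 0.5 M aminothiol**.

1. **Attach the pyridine.** Reduce the protein and strip out the reductant, which could consume reagent. React 50 µM protein overnight with 250 µM 4-fluoro-2,6-dicyanopyridine at 25 °C, pH 7.5. Choose a highly exposed cysteine, because sheltered ones react poorly.
2. **Exchange into salted buffer.** Use 50 mM Tris-HCl, 300 mM NaCl, pH 7.5. This clears unused reagent and supplies the salt that the next reaction depends on. Supplement any conjugate stored at low salt.
3. **Condense at high concentration.** Make the mixture 0.5 M in aminothiol and 10 mM in TCEP, while maintaining 50 µM protein, 50 mM Tris-HCl and 300 mM NaCl. Correct the pH to 7.5 and leave for 30 minutes at 25 °C. Do not economise, since reactions below 100 mM aminothiol tend to stall halfway. TCEP stops cystine from settling out.
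4. **Verify by mass.** Expect 127 Da for the pyridine, plus two increments of 104 Da (cysteine) or 132 Da (penicillamine). A missing increment should send you to the salt and aminothiol concentrations before you consider oxidation or extra time.
5. **Desalt only finished product, then quantify it.** Moving to NMR buffer early hinders conversion. Include the tag's absorption at 280 nm, which is 6850 M⁻¹ cm⁻¹ from cysteine or 5400 from penicillamine, or the concentration will read high.
6. **Load about 0.6 lanthanoid ions per tag.** Going well beyond this can cause broad signals and precipitation.

The salt dependence is known only qualitatively and may differ among constructs. For a delicate protein, vary both concentrations and track conversion over time before adopting milder conditions.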